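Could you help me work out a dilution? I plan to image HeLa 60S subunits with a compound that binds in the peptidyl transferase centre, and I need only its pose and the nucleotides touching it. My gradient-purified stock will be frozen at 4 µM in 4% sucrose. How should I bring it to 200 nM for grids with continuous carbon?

An ordinary twentyfold dilution will do. Frozen large subunits prepared with little sucrose can aggregate and lose order in their peripheral rRNA, which matters when a conclusion depends on the outer regions. Your site lies in the rigid core, for which 4% in the stock and 0.2% on the grid are adequate.

Mix 2 µL of stock with 38 µL of 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT, supplemented with your compound. Allow binding, then plunge as usual.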